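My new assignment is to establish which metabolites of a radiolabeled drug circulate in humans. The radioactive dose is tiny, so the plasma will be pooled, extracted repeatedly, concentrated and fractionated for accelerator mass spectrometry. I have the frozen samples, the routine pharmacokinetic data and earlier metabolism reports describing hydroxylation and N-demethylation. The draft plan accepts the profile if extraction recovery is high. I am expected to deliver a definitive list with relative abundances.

What would high recovery actually tell me? It would show that the label reached the final vial, whatever molecule it was in by then. Those two pathways together bother me, because an N-hydroxymethyl metabolite can drop formaldehyde and become the N-desmethyl compound. I could lose one entry entirely, enlarge another by the same amount, and still have a believable profile.

So my most urgent job is to set aside untouched frozen aliquots across the time course before anyone pools them.

Then I need a target list from the in vitro, animal and earlier clinical reports, with likely decomposition products beside each entry. A glucuronide lacking its hydroxylated precursor would give me another lead, though no proof.

The list stays open until I have looked at fresh plasma. I'll thaw the reserves, use one cold protein precipitation with no evaporation, and go straight to high-resolution LC-MS. The fully processed extract will run alongside, although alone it could only repeat any loss. I'll search for all targets, including 15.995 Da above parent and 14.016 Da below, and require supporting retention times and fragmentation.

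For each target I'll compare its signal relative to parent between preparations. One that vanishes with full processing points to the workup. Blank plasma spiked with standard or incubate, then prepared both ways, will test what it turns into. I want that control because this concern rests on one drug, for which the extent of loss was never established.

Where our assays are validated, I'll calculate assay AUC over radioprofile AUC for the same window. A product ratio well below the parent's would suggest inflation. Agreement would leave room for slight conversion, or conversion in both methods.

Any interim draft will say "not detected in processed extracts." A metabolite seen only in the reserves goes down as circulating but unquantified, with its product marked as a possible combined value. Since LC-MS responses differ, I'll give its abundance only with a calibrated assay that controls stability.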